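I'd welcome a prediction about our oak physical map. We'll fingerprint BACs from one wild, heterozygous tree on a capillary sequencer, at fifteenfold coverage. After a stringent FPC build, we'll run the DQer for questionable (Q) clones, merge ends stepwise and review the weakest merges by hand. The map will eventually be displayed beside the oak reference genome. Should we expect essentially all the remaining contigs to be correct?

Most people would first ask whether you have enough clones, but fifteenfold coverage is ample for ordinary contig building.

I would look instead at the joins you won't review. They are accepted because two procedures approve them, although both depend on one assumption. When that assumption fails, the second approval is nearly automatic. Toxicologists meet this when filming airway cilia: beat rate and active area can both suggest life in largely dead cultures, possibly because both register moving debris.

Your assumption is that many shared bands mean true overlap. The DQer just applies it more strictly, so I suspect you would count too few chimeras. In grapevine they can be present before end-merging begins, and rebuilding at 1e-60 leaves most intact. Other groups' experience is mixed, and I can't give you a rate for oak.

Expect some Q-rich contigs to remain, and take them seriously. Calculate Q clones over total clones and work downward, concentrating above roughly 20% and discounting tiny contigs with one Q. Align repeat-masked BAC ends from along each to your reference. Two or more clones on each of two chromosomes justify a split, whereas one stray clone only needs removing or reassigning. Anchor some random low-Q contigs and late merges too, and widen the search if they prove chimeric as often.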